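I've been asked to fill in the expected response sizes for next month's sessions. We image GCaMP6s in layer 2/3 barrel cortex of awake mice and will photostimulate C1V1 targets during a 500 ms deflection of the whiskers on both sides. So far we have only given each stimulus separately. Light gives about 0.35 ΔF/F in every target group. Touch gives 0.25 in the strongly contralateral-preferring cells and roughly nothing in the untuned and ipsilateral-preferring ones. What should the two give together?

Touch recruits inhibition, so my instinct is to mark everything down. But the net suppression falls on untuned and oppositely tuned cells, and a blanket discount would underestimate the well-driven ones.

For the contralateral group I'll simply add the responses, giving 0.35 + 0.25 = 0.60. For the others I'll add them and subtract about 0.1 ΔF/F, giving 0.25, which is less than light alone.

That 0.1 rests on limited evidence. I'll interleave light, touch, combined and blank trials in a pilot and check each group's combined response against its sum.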